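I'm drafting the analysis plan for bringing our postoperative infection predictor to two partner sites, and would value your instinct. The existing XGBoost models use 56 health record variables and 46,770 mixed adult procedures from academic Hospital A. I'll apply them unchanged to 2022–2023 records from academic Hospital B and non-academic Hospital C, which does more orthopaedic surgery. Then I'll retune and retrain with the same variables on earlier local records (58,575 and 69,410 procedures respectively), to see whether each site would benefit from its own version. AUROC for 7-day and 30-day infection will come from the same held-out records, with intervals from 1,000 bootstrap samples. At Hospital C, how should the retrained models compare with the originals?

Let's start with what the original trees learned: Hospital A's relationships between 56 variables and recorded infection. At C we have more orthopaedic patients, and probably different prescribing and recording habits. A different infection rate alone would mainly upset calibration, but different predictor relationships change the ranking of patients, which AUROC measures. With 69,410 local procedures, even an illustrative 2% infection rate gives us about 1,400 events to learn from.

Could we see a gain just because A's models transfer unusually badly? The starting model certainly affects the size of the gain. But A supplied a large, mixed surgical population, so we have little reason to expect an eccentric model. More importantly, these are the models we would actually deploy. If they transfer poorly, beating them on the same later records is a real benefit to C. We just couldn't claim the same gain over every possible source hospital.

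So we should expect the retrained models to have higher AUROC at C for both 7-day and 30-day infection, by a few hundredths as a rough estimate, with the originals still discriminating usefully. We can keep the plan and report each gain with its paired bootstrap interval.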